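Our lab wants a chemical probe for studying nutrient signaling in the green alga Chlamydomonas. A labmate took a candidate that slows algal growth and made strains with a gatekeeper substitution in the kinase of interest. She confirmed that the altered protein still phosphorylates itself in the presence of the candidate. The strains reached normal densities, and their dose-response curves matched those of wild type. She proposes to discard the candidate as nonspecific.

Discarding it would be premature. Self-phosphorylation can persist in an enzyme that handles its substrates poorly, and normal density may mean that a second kinase is filling the gap. Should the candidate inhibit both, protection at one and greater dependence on the other could cancel.

She should assay a separate substrate without drug, comparing mutant and wild type per unit of enzyme. Even a drop to half matters and is a reason to try other substitutions. She should also screen related, coexpressed kinases for inhibition by the candidate.

Two compounds then belong beside the candidate on her growth plates. One selectively inhibits the suspected backup. The other inhibits the wild-type target while sparing both the mutant and the backup. An unrelated drug controls for general frailty. For each, she should estimate EC50(mutant)/EC50(wild type), with enough independent repeats to resolve 1.5-fold changes.

A ratio below one for the backup inhibitor, but not for the sparing or unrelated compounds, points to compensation. Validating the probe would still require positive evidence. Compensation of this kind has only been inferred for one kinase, so she should check that restoring full activity removes any hypersensitivity.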